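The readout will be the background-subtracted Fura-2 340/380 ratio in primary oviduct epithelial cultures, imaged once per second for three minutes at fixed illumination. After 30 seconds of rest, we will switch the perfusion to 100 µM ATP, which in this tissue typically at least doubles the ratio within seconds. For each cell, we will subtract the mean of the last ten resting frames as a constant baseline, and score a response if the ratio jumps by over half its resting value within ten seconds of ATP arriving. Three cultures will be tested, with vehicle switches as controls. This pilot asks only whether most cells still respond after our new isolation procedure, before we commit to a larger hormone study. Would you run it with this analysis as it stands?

The 340/380 ratio reports the balance of calcium-bound and free Fura-2, largely independently of dye loading and cell thickness. The analysis works if only a real response can raise it by half within ten seconds, and if real responses usually clear that threshold.

A constant baseline leaves drift uncorrected, and bleaching or leakage can shift the ratio over three minutes. However, only about twenty seconds, plus any perfusion delay, separate the first baseline frame from the end of scoring. Even a drift of 20% across the whole recording would contribute only about 2% over that interval, far below the 50% threshold.

Switching the perfusion could move cells or trigger calcium entry mechanically. Ratioing suppresses much of the movement artefact, including that from ciliary beating, and the vehicle switches would reveal any remaining response to flow.

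Real responses could instead be missed. Sampling once per second is adequate for a rise lasting several seconds, and timing from ATP arrival allows for tubing delay. The expected doubling is twice the required increase, which leaves room for moderately weaker cells. Dye saturation might flatten a large peak, but a cell starting from normal resting calcium would cross the threshold first. Cells with very high resting calcium or severely blunted signalling could fail, although that is the kind of isolation damage the pilot should count against the procedure.

Three cultures are sufficient for a first check on whether most cells respond, and that question requires neither calibrated calcium concentrations nor an accurate late decay. The pilot should be run with the analysis as it stands.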